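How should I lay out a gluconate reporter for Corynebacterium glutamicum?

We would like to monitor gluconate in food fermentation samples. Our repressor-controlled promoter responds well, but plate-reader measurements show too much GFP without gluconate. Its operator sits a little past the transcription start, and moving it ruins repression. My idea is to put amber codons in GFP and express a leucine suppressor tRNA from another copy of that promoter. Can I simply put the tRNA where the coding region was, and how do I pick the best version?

Everything between the transcription start and your tRNA becomes a 5′ extension on that tRNA, including the operator. A foreign extension can stop a suppressor from working altogether. Although RNase P handles natural precursors, relying on it here could give you a sensor that stays dark whatever the sample contains.

Build a transcript that cuts the extension off by itself.

1. Leave the operator where it is, since you need it for repression.
2. Put a hammerhead ribozyme next. It can cleave with extra RNA ahead of it.
3. Attach the mature tRNA so that the cut lands immediately before its first nucleotide. Take the most care here, because even a short cloning scar would be left on the product. The hammerhead's 5′ arm should be complementary to the first several bases of the tRNA.
4. Add a 3′ trailer that your host can process, then a terminator.
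5. Using GFP with one amber, test cassettes with no ribozyme, a working ribozyme and a catalytically dead one, in both the presence and absence of gluconate. Recovery with only the working version points to cleavage. Include a constitutive suppressor to prove that the reporter can light up.
6. Keep GFP under the same repressor, because controlling only the tRNA may switch poorly. Make a series of leucine-to-amber replacements. In E. coli with release factor 1, a few ambers cost roughly half the signal, and many can cost most of it, so start low.
7. Normalize fluorescence to OD. Divide the stop-free control's uninduced value by each variant's to get leak reduction. Divide each variant's induced value by the control's to get retention. Keep the smallest stop count that makes the leak acceptable. If uninduced readings reach those of cells without GFP, you need a more sensitive readout to rank further.

Experience with this design is limited and comes from E. coli, so don't skip step 5. It is unclear why the cell's own processing can fail, and whether a natural tRNA leader would solve the problem has not been tested.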